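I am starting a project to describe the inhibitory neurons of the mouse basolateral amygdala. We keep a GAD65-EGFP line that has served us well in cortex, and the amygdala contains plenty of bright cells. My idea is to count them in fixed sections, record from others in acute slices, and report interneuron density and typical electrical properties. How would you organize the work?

Begin by staining amygdala sections from several animals for the excitatory marker CaMKII, and calculate what fraction of green cells carry it. The line's cortical specificity does not transfer here, and perhaps a third will be principal neurons, though that figure is not firmly established. Interneuron stains alone would leave them looking like unclassified interneurons.

Then base your density on cells independently shown to be inhibitory, for example by Gad1 hybridization. Fill every recorded neuron and identify it by spines, CaMKII and bouton VGAT. Treating everything green as inhibitory would inflate the count and skew your electrical averages.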